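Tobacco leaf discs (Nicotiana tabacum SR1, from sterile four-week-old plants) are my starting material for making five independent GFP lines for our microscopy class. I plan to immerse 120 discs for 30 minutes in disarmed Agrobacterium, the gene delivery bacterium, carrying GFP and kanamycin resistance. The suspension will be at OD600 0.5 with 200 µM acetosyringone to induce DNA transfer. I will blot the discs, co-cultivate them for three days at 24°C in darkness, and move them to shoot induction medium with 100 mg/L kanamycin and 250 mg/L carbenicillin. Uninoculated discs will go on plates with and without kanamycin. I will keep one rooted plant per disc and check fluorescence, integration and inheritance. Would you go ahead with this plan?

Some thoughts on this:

Five independent lines from 120 discs requires only about 4% of the discs to yield a usable plant. Is anything here likely to push recovery that low? Young, sterile SR1 leaves are classic material for this procedure and regenerate readily. The line's streptomycin resistance does not protect it against kanamycin. Even if only 20% of discs gave a rooted transformant, and half of those passed the later checks, there would be twelve lines.

Could the inoculation overwhelm the tissue? Thirty minutes at OD600 0.5 is an ordinary exposure, and blotting removes the surplus liquid that encourages overgrowth. Three days at 24°C suits DNA transfer, which suffers at temperatures near 30°C, and 200 µM acetosyringone is a normal inducing dose. Carbenicillin at 250 mg/L is within the usual range for suppressing the bacteria afterward. Nothing described suggests unusual trouble there.

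Might selection let untransformed shoots through? A few can survive beside resistant tissue, but tobacco is reliably sensitive to 100 mg/L kanamycin. Uninoculated discs on kanamycin will show whether selection works, and those without it will show whether the medium supports regeneration. Any escapes would then fail the fluorescence and integration checks.

Could the plants be duplicates, or look transformed when they are not? Shoots from one disc can share a transformation event, but keeping one plant per disc prevents counting it twice. Lingering Agrobacterium can give a misleading PCR signal, and a chimeric shoot can glow without transmitting the gene. Testing inheritance settles both questions, because fluorescent offspring show that the gene reached the seed and still works. Chlorophyll emits mainly red light, so it is readily separated from GFP. Multiple insertions could complicate segregation ratios, but a stably bright line would serve a microscopy class regardless.

Yes, I would go ahead with this plan unchanged. The conditions suit the plant, the controls cover the plausible failures, and I am confident that 120 discs leave ample room for five good lines.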